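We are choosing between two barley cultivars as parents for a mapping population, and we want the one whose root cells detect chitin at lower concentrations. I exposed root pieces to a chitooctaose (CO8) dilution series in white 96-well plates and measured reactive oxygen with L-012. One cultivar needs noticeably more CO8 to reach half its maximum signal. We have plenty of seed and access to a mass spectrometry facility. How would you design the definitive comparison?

Repeat both dose series with and without acetazolamide, keeping this chitinase inhibitor present during the CO8 exposure. Roots cut CO8 into weaker elicitors, so a cultivar that digests it faster can look less sensitive. With Medicago, expect about half to disappear in 10 minutes. Washing cannot be relied on, as the tissue goes on releasing enzymes.

1. Leave 5 mm segments overnight in 200 µL water per well.
2. Exchange the water for 1 mM acetazolamide or solvent alone for 30 minutes. Aim for 0.1% DMSO, match it everywhere, and confirm that the compound dissolves.
3. Exchange again for 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 0.5 mM L-012, with fresh 1 mM acetazolamide in the pretreated wells. Begin with 0.1 nM to 10 µM CO8, adjusting until you cover both plateaus.
4. Read at once and through the whole burst, allowing about 40 minutes.
5. Subtract a CO8-free blank for each cultivar and treatment. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, giving every curve its own maximum.

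The Medicago loss rate and degree of protection may not carry over to barley. Ask your facility to follow CO8 in timed bath samples from both cultivars and treatments by MALDI-TOF, using a 2,5-dihydroxybenzoic acid matrix, and to check your stock for shorter oligomers. If loss is negligible without the inhibitor, drop it.

Acetazolamide also acts on carbonic anhydrases. Match pH, and test it on a flg22 response and on peroxide luminescence without tissue. A change in either suggests effects beyond CO8 protection.

Report both EC50 values per cultivar. If the controls are clean, choose your parent using the inhibited values, which remain apparent because protection is partial. A gap that closes with inhibitor suggests that the cultivars differ in degradation.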